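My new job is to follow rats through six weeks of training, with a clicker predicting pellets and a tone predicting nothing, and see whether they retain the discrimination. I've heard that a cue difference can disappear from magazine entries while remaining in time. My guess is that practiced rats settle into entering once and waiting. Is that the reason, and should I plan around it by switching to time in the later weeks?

The effect is real. In some rats, discrimination fades from one measure over training and carries on in another. Response style, such as waiting versus making quick visits, is the probable reason, but it hasn't been demonstrated. Nor does my guess justify switching to time, because some rats discriminate in entries or latency while showing almost nothing in time. I could mistake those animals for ones that had forgotten.

So I'll plan around the disagreement itself, whatever causes it. For each rat and week, I need the clicker-minus-tone difference in entries, percent time and reversed latency, meaning cue duration minus latency. In the late sessions I'll calculate these separately for odd and even trials to see whether a disagreement repeats.

A first principal component from each rat's z-scored trials could supplement the curves, but it wouldn't confirm my waiting idea. If we later compare groups, choosing between changed style and weaker learning will need an independent test.

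I'll plot all three measures for all six weeks and won't score a decline in just one as forgetting.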